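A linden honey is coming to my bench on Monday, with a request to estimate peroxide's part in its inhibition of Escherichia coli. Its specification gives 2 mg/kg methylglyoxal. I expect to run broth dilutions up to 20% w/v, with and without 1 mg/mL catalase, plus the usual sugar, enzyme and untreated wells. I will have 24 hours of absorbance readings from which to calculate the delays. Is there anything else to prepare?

If this were manuka, I would prepare matched methylglyoxal controls. Catalase at this strength usually shortens reagent methylglyoxal's growth delay in broth, which could inflate a peroxide estimate, though the effect is unconfirmed within honey.

But 2 mg/kg gives me only 0.4 mg/L in my strongest well. That leaves no meaningful methylglyoxal inhibition for the enzyme to undo, so the standard comparison is enough. I will time the cultures to 10% of maximal absorbance, check my usual controls, and report the hours catalase removes as peroxide's contribution.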